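Light scattering is meant to tell you when protein subunits have joined into filaments. With one actin-like protein from a salt-loving microbe, however, the trace stays flat although you can spin polymer out of the solution. The filaments are probably too short or fleeting to register until they are bundled.

In heparin analysis, an enzyme's cut is meant to reveal that a particular sugar position lacks sulfate. Many fragments qualify and still go uncut, some probably because the enzyme also prefers a sulfate next door. Each method has a hidden entry requirement, and real positives get turned away.

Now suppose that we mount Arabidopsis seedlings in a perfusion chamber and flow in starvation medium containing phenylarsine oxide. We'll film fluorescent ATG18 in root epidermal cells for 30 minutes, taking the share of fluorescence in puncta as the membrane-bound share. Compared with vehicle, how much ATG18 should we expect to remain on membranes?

Ask what a molecule must do to be counted. It must bind, and it must have plenty of bound neighbours. Any such threshold assigns sparse material to the free pool. Thinly spread ATG18 would be our unbundled filament, or our uncut fragment. The calculation will say that little remains, and we'll be tempted to declare recruitment blocked.

In fact, ATG18 remains in the membrane fraction under this treatment, and ATG5 increases there, possibly on membranes too small to see. So before naming a step, treat more roots identically and fractionate them without detergent, pelleting at 137,000 × g for 20 minutes. Compare early proteins with vehicle, relative to a membrane marker. Then assay ATG8 lipidation on a 13% gel containing 6 M urea. Expect retained early proteins with reduced ATG8–PE, which probably puts the block after membrane association and at or before lipidation.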